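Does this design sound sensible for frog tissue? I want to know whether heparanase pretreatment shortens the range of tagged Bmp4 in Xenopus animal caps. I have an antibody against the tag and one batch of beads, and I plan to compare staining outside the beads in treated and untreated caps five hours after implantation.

Measure the beads first, taking a thin band at the outer edge minus background, in sections stained together and imaged at the same unsaturated exposure. Fgf8 beads in heparanase-pretreated embryonic mouse forebrain fade by about half within four hours while controls persist; your Bmp4 beads may or may not follow suit. Fix additional caps at a couple of early times, running both groups together. A bead difference exceeding cap-to-cap scatter means you must report that time as confounding source with tissue. Judge the tissue's effect on range at the times when your beads are alike.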